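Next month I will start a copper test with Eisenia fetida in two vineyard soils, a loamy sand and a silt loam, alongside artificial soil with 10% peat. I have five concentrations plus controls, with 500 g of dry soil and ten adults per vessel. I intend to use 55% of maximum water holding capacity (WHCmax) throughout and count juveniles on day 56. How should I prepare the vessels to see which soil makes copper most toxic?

Using 55% everywhere follows the standard rule, but it gives each soil a different suction. Your artificial soil will sit near pF 1.6 (−40 hPa), while the vineyard soils may need around 65–80% to make water equally available. Prepare all three at pF 1.6.

Get triplicate retention measurements, spanning at least pF 0–2.5, and dry bulk densities at your vessel packing. Fit van Genuchten curves and read the volumetric water content at pF 1.6. Your total water per vessel is that value × water density ÷ dry bulk density × 500 g.

Add the copper solution to nearly dry soil. Then make up the remaining water in each vessel separately to avoid compacting it, deducting the solution and initial moisture. Sample worm-free vessels on day two and stay within 10% of target. Keep an eye on aeration in the loamy sand, which could be close to saturation.

You can expect valid controls, though extra juveniles over the standard moisture have not been demonstrated. Copper toxicity may still differ severalfold, and that is the comparison you want, so go ahead at pF 1.6.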